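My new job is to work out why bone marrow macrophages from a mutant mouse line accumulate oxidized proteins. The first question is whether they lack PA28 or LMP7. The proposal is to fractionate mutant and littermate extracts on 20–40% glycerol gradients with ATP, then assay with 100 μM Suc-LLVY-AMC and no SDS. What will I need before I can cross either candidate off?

I need blots for both proteins, because matching activity profiles would eliminate neither. Constitutive PA28α/β loss makes very little difference to these fractions, despite PA28's large effect on purified cores. Perhaps 19S-capped particles supply most of the signal, or perhaps spinning and dilution remove PA28 activation from the wild type.

Missing LMP7 depresses cleavage on such gradients without depleting cores. Still, labs get conflicting answers, including normal or much higher activity in other preparations. I'll therefore include wild-type cells and each knockout, confirm them by blot, and compare equal protein loads across independent cultures.

For assembly, I'll probe native gels for α4, Rpt6 and PA28β, using the PA28 knockout to expose nonspecific bands.

Is this certain to settle things? No. Lysate blots cannot show docking, hybrids run close to 19S-20S particles on native gels, and a missing protein would not by itself explain the oxidized material. The blots do address whether each protein is there. I'll rule out loss only on that evidence, and screen by cleavage only where my knockout separates reproducibly.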